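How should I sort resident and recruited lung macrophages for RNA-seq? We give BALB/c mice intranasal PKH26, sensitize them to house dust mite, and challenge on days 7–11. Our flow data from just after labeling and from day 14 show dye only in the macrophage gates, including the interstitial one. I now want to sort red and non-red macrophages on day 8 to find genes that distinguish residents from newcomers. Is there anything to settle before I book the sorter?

First find out which cells are red on day 8. Dendritic cells can become PKH26-positive transiently during allergen challenge, so your early and late samples could both miss it. They share CD11c, CD11b and MHCII with interstitial macrophages, and any that enter your red tube could make antigen presentation genes look like a resident signature.

1. Run a pilot with three or four labeled, allergen-exposed mice per harvest and matching labeled saline controls. Add an allergen-exposed mouse without dye to set autofluorescence thresholds.

2. Harvest on day 8 and, if possible, day 11 or 12, using one panel throughout. Sampling challenged mice in this window matters most. The days follow the macrophage surge and decline, but peak uptake is not established, so one negative day is inconclusive.

3. Before viewing PKH26, separate dendritic cells from macrophages using CD64 and MerTK. Also gate monocytes, eosinophils and neutrophils, though these can stay negative while dendritic cells acquire dye.

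4. Report each population's labeled count and labeled fraction, meaning positive cells divided by all cells in that gate. You need both because dendritic cell numbers can fall as challenges begin.

5. Calculate starting efficiency separately for alveolar and interstitial macrophages. Your interstitial signal does not mean the dosing failed, as roughly four fifths of both gates can label. Use Siglec-F to see whether alveolar contamination contributes. Any residents that start unlabeled will land in your non-red tube, so that tube cannot simply be called recruited.

If non-macrophage populations stay near control levels during the challenges, the specificity check passes. If dendritic cells turn red, confirm that your macrophage results survive stricter exclusion, and sort with those stricter gates. Evidence for this uptake is limited, and engulfment of labeled cells is only a proposed explanation, so let your pilot tell you its size and support residency with more than dye.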